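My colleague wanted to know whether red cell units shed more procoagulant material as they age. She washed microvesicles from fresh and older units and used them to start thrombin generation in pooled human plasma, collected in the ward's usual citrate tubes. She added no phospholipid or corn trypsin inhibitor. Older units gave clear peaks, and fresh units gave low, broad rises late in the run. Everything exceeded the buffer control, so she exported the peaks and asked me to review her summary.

Late, broad curves arise when a weak trigger works against the plasma's tissue factor pathway inhibitor (TFPI). Because TFPI also inhibits factor Xa and early prothrombinase, it may matter even for vesicles without detectable tissue factor. Rising above buffer does not make such curves measurable. Duplicates scatter, and any curve that fails to return to baseline lacks the alpha-2-macroglobulin correction, inflating its peak. Her fresh-unit values are therefore doubtful, despite her sensible omission of both additives.

I recommend repeating the run with TFPI blocked. She should preincubate the plasma with inhibitory anti-human TFPI antibodies at 37°C for 15 minutes, trying 100 µg/mL first, and use that plasma for samples, blanks and calibrators.

She also needs a pool drawn into low-contact-activation citrate tubes, since ordinary plastic cannot be assumed to keep blanks flat. She should discard the first tube, spin at 2,000 g for 15 minutes, pool and spin again.

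Support for this approach comes from circulating vesicles, so she should titrate until fresh-unit curves finish while treated blanks remain flat for 90 minutes.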